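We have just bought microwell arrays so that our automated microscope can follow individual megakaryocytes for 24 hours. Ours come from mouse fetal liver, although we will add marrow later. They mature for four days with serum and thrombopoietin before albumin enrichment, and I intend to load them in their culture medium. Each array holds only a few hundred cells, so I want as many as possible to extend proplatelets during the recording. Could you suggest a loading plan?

The choice that matters most is the loading medium. Cells need repeated endomitotic cycles to mature, but they extend proplatelets almost only in G1. Taking serum away seems to keep them there, whereas loading in culture medium tends to leave more of them round.

1. Leave your maturation culture as it is, because earlier arrest could limit ploidy.
2. Rinse the arrays with serum-free DMEM.
3. As soon as the cells leave the gradient, wash them gently without serum and load them in warm, serum-free DMEM.
4. Photograph them hourly for 24 hours, and report 100 × cells with proplatelets / all megakaryocytes loaded.

When you add marrow, mature it with 100 U/mL hirudin. You can omit hirudin from the serum-free arrays, since the increase occurs without it.

The support comes from one laboratory, and experience elsewhere varies. For your first three preparations, therefore, load a second array in complete medium with matching thrombopoietin. Track deaths and escapes so that missing round cells cannot pass for an improvement.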